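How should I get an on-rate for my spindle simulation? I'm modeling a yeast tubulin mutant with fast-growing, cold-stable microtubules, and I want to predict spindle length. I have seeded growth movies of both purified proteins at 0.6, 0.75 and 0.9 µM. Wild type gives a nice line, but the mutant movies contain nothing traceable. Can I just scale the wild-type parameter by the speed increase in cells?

Your mutant looks assembly-prone in cells, yet you have only tried concentrations that suit wild type. It may be assembling or aggregating in solution, although empty movies cannot prove that. Cellular speeds won't supply the parameter, because they also depend on regulators and available tubulin.

Dilute the pure mutant in steps to around 0.1 µM. If growth appears, measure several concentrations, repeat independently and fit speed as v = kC − b, with C the total concentration. Multiply your model's wild-type on-rate by the mutant-to-wild-type slope ratio. That gives an apparent on-rate even without overlapping ranges. Treat the extrapolated intercepts cautiously.

If nothing works, compare half-mutant, half-wild-type reactions with pure wild type at your existing totals. Check that 0.45 µM wild type alone stays bare, so that growth implicates the mutant. This rescue has only narrow experimental backing, and it cannot supply a pure-mutant on-rate, because the effect may be nonlinear. In that case, simulate a range of on-rates and report the resulting range of spindle lengths.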